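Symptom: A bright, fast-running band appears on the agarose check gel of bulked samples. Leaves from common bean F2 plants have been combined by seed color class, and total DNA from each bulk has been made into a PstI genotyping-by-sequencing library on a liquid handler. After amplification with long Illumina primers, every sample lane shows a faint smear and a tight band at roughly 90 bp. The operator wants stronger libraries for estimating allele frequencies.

Remedy: Remake the bulks from nuclear pellets and anneal at 72°C, because this band is probably amplified from mitochondrial DNA. Although it migrates like primer dimer, it apparently results from partial primer matches to that genome. Excising it does not undo its competition with the library.

1. Disperse frozen, ground young tissue in 50 mM NaCl, 100 mM Tris-HCl (pH 8), 0.5% Triton X-100 and 1% beta-mercaptoethanol to rupture organelles.
2. Pellet nuclei for 10 minutes at 200 g, discard the supernatant and extract.
3. Digest, ligate and amplify. Use 95°C for 2 minutes, around 24 repeats of 95°C for 20 seconds and 72°C for 20 seconds, then 72°C for 5 minutes.
4. Check that the band weakens while the smear persists, then gel-isolate 200 to 500 bp from the pool.

Verification: The product's structure is unknown, so test its source under the former conditions. Total and mitochondrial DNA should produce it, while nuclear DNA, chloroplast DNA, lambda DNA and water should not. A band from either of the last two indicates a reagent problem.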